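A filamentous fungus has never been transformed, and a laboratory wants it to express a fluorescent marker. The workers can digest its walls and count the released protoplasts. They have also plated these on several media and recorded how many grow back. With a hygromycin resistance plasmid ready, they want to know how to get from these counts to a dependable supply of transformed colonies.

A transformant must survive PEG treatment, acquire and retain DNA, and rebuild its wall. Therefore:

Transformants = protoplasts × fraction surviving × fraction of survivors transformed × fraction of those regenerating.

Regeneration plates inform only the last factor. The sugar in the STC (sugar, Tris, calcium) and PEG solutions is present during the earlier steps, so the best plating sugar can nearly fail there. In Ilyonectria, mannitol can give tens of times more transformants than sorbitol or sucrose, for unknown reasons. Because the factors multiply, the wrong PEG concentration can also hide the right sugar. It follows that you must vary both and measure the whole product.

1. Prepare separate buffers with 200 g/L mannitol, sorbitol or sucrose, each containing 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂. Warm the nearly saturated mannitol to dissolve it, and watch for crystals.
2. Make 20%, 40% and 60% PEG4000 in each. Run all nine combinations in triplicate with identical protoplasts, DNA and plating medium.
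3. As a starting digest, treat 72-hour mycelium with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl for 2–3 hours at 30 °C.
4. Combine 10 µg plasmid with 200 µL protoplasts at 2 × 10⁷/mL in STC. Ice for 30 minutes, slowly add 1 mL matching PEG, and wait another 30.
5. Recover overnight at 20 °C in TB3 (3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre). Embed in TB3 agar with 10 µg/mL hygromycin and subculture at 25 µg/mL, provided these doses stop your wild type.
6. Choose by transformant count, confirming by PCR and fluorescence against the wild type after six subcultures.

Evidence for mannitol is narrow, and many fungi do well with the other sugars. Equal weights also leave sucrose at about half the molarity, so include it at 1.10 M too.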